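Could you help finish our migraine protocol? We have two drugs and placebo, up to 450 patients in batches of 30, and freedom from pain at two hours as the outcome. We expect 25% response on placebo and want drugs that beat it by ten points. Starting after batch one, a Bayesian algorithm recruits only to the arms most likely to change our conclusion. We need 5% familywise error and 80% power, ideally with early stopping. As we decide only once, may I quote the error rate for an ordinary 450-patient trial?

That figure would probably understate your false-positive risk. Expected-loss dropping can breach 5% even with all 450 patients and an identical final rule. The suspected, unconfirmed cause is that a drug which starts luckily stops recruiting yet remains selectable, so its estimate is never corrected. Your first look has only ten patients per arm.

Use the ordinary trial as a baseline. It should reach 80% power with type I error to spare, or you must revise the size or margin.

Next, simulate dropping with the total held at 450 and every arm responding at 25%. Move the first look from 30 patients to 60, 90 and onward until familiywise error meets 5%. It may take a third or so of the trial. Check power under your hoped-for effect, storing every stage's best decision and expected gain in the probability of deciding correctly for both scenarios.

Only then replay those trials, stopping when the gain is at most a candidate threshold. Take the largest threshold meeting both targets, and quote rates from 5,000 fresh simulations per scenario.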